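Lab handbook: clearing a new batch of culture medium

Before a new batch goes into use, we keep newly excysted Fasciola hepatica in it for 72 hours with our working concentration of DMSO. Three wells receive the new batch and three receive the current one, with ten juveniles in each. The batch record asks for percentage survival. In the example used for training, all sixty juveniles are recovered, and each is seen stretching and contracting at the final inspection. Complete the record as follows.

The usual approach is to count moving flukes as alive and still ones as dead, and its flaw is that a still fluke may only be paralysed. Drug-treated juveniles can stay motionless yet alive for days, so wells containing still animals need live/dead staining before survival is reported. Here every juvenile moves, and the ordinary count is sound.

1. Check the number recovered against the number plated, because missing animals could hide deaths. All sixty are accounted for.
2. Record the number moving actively in each well. Stretching and contracting show directly that a fluke is alive.
3. Calculate survival as 100 × living juveniles / juveniles plated. Each batch gives 30 of 30, or 100%.
4. Enter the time point, the three replicates and "scored by active movement", so that readers know what the figure rests on.
5. Sign off the survival check without staining. A stain would settle the status of motionless flukes, and these wells contain none.

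The entry for the new batch reads, "Survival at 72 hours was 100%, matching the current batch."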